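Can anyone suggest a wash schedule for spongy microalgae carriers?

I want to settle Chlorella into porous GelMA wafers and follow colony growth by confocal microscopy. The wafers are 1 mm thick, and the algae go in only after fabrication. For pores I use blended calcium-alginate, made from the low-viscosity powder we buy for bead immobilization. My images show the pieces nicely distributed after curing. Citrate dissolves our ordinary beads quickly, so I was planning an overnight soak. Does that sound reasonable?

Best answer: Change the alginate first, because even two days of soaking may not clear that powder. Your ordinary beads release their polymer directly into the bath when citrate takes their calcium. In a wafer, that polymer has a GelMA network to get through, and long chains probably get stuck. "Low viscosity" can still mean about 170 kDa, whereas you want something near 16 kDa.

Here is the whole workflow, in which the first step matters most.

1. Break down the chains by heating 20 mg/mL sodium alginate in water to 80 °C and stirring for three days. Cover the vessel against evaporation.
2. Use 3.5 kDa tubing to dialyze against water, as the common 12–14 kDa kind may leak your shortened material. Then lyophilize. Budget 8–10 days if you make 20 g.
3. Bring the powder back to 20 mg/mL and gel it with 13 mg/mL calcium chloride. Give it 30 seconds in the blender and five minutes of gentle centrifugation, keeping the pellet.
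4. Combine with 10% w/v GelMA and LAP, using 16 g of wet pellet for every gram of dry GelMA.
5. Pour 1 mm wafers, hold them at 5 °C for 15 minutes, and expose to 365 nm light at 10 mW/cm² for ten minutes.
6. Wash for 48 hours at 37 °C in 55 mM sodium citrate made up in phosphate-buffered saline, whose phosphate also captures calcium. Rinse well before introducing algae.

Other groups have had mixed success, and the support comes from qualitative images of small discs, so put your confocal to use. Prepare algae-free wafers with fluorescein-labeled alginate, some shortened and some untreated, and scan the middle of each before and after washing. If the shortened version stays bright, wash longer and get its size checked by gel permeation chromatography if you can. Loss of signal still allows for trace residue.

Repeat that check for bigger wafers or denser GelMA. A spongy feel proves neither that the alginate has gone nor that the pores connect, so test connectivity too.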